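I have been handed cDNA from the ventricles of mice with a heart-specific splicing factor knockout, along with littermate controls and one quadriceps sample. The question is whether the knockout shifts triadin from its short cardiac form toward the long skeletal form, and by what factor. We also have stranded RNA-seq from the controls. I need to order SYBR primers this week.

My habit would be to amplify across two of the last exons, but in heart those are not unique to the long mRNA. The promoter of the antisense lncRNA Trdn-as sits inside Trdn and also drives a non-coding sense RNA, whose unannotated first exon splices onto the remaining 3′ exons. Both templates would give the same product, inflating my control baseline and shrinking the fold change. Nobody has put a number on that bias, but it could be most of the baseline.

So my forward primer must lie upstream of that promoter. I will find where sense coverage resumes in our RNA-seq, then amplify from the last shared sequence, around exon 8, into the first skeletal-specific exons, around 9–10, avoiding the cardiac-specific end. The product must require splicing, since Trdn-as reaches exon 8.

I will run a distal pair alongside and calculate Q = E^(Cq of quadriceps − Cq of heart) for each, with E the amplification factor per cycle. A much larger distal Q would suggest internal initiation, which 5′ RACE can confirm. My upstream pair can also detect TRISK51, so I will want a western blot before claiming TRISK95.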